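How much of a negative result belongs to the preparation? I have been reading that the yeast export receptor Crm1 can be isolated without its ribosome precursor cargo in a buffer that suits other proteins. A different recipe recovers the cargo, and nobody knows which ingredient matters.

With cyanobacterial membranes, the explanation is known. EDTA speeds NADPH production by removing part of ATP synthase, but also detaches the light-gathering antennae, hiding much of the gain in dim light. The mechanisms may differ, but each procedure silently loses something that the measurement needs.

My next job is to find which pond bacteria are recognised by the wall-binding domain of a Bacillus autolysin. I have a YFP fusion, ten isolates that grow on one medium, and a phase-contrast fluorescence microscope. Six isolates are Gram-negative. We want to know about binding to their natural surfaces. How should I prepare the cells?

My instinct is to improve access with EDTA, but that could also discard something I need. Lipopolysaccharide or S-layer material could go the way of the antennae, leaving true partners looking as absent as Crm1's cargo. An S-layer homology domain can lose its unexpected labelling of E. coli in EDTA, probably for this reason. For my domain, I can only suspect it.

Antennae can be added back, but an unidentified ligand can't. So every isolate gets an untreated portion, including the six that I expect to be negative. I'll stain it beside a portion in 10 mM EDTA, wash both twice, and take the surface-binding range from intact, untreated cells.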